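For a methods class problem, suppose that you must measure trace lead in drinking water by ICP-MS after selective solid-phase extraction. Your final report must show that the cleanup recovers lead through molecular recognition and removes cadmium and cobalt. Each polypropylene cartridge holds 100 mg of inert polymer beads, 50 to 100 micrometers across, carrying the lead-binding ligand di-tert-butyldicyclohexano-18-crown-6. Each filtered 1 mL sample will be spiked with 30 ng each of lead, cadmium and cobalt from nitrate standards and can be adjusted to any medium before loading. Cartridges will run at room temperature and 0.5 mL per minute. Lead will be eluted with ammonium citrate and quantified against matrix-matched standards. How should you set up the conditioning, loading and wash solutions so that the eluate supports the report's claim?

The crown ether is neutral, so lead can enter the bead phase only with anions to balance its charge. Loading in water or dilute buffer might seem gentlest, but the trace nitrate from the standards would provide little driving force. Abundant nitrate allows retention as a lead–crown complex with two nitrate ions, and it must remain present during washing, since a water rinse could release lead early.

Acid does not disable this ligand as it would an amine or carboxylate chelator, because ether oxygens are very weak bases. Very strong nitric acid does compete for the crown, but about 1 M supports strong lead retention while suppressing hydrolysis, carbonate complexation and adsorption to surfaces.

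The anion also determines what accompanies lead. Hydrochloric acid forms anionic chloro complexes with lead and cadmium, which could pair with crown-bound hydronium. Cadmium might then be retained, and even good lead recovery could reflect ion exchange. In 1 M nitric acid, cadmium and cobalt remain largely hydrated cations with little affinity for the crown and should pass through.

Overloading is implausible with 30 ng of lead on 100 mg of resin, and the competing ions in 1 mL of drinking water should matter little. Cadmium and cobalt left between the beads need only be displaced by the wash. Acid left there will protonate the first citrate to arrive, so the eluent needs enough buffering capacity to overcome it. Finally, although the support is described as inert, a clean eluate alone would not demonstrate that the ligand caused the separation.

The cartridges should therefore be conditioned with 2 mL of 1 M trace-metal-grade nitric acid, loaded with sample adjusted to 1 M nitric acid, and washed with 3 mL of the same acid, followed by about 5 mL of 0.1 M ammonium citrate near neutral pH. Near-quantitative lead recovery is expected, with cadmium and cobalt near blank levels. Confidence is high for the selectivity and moderate for the exact volumes. Two checks support the claim: measuring all three metals in the flow-through, wash and eluate, and running ligand-free beads identically, which should retain essentially no lead.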